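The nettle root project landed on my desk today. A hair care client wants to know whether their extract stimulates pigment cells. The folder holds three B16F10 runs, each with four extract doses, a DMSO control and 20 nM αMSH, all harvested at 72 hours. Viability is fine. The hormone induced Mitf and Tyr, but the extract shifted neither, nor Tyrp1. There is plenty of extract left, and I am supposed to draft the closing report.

My first impulse is to write "inactive", but what could these wells have detected? They held only B16F10 cells, with no keratinocytes feeding them αMSH. An extract that strengthens the response to that input could give exactly these flat numbers. The control doesn't settle it, since those were the only wells given any hormone. For now I can only write "no induction alone, potentiation untested".

I need a rerun with a faint background of αMSH, and most of my care should go into its concentration. I'll titrate across 0.02 to 20 nM and keep the highest level that moves none of the transcripts, tyrosinase activity or melanin. It may be near 0.2 nM. Reusing 20 nM could bury the effect I am looking for.

That makes eleven conditions: DMSO, the priming dose, the 20 nM control, and four nettle doses each with and without priming. I'll equalize DMSO, use phenol red-free medium, add hormone and nettle at the same time, and extract RNA 72 hours later. Should priming alone creep above baseline, I'll reduce it. I need Mitf and Tyr up in the positive control, but won't insist on Tyrp1.

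Each arm needs its own calibrator for 2^(−ΔΔCt), so primed nettle goes against priming alone and plain nettle against DMSO. The nettle-by-αMSH term in a two-way ANOVA on ΔCt will test whether the hormone changes the extract's effect.

A dose-dependent rise would send me on to primed assays of L-DOPA oxidation at 475 nm and of melanin in cells and medium at 405 nm. The extract is brown, so I must subtract its blanks before normalizing to protein. If it works only with priming, I'll call it a potentiator.

I should warn the client that the basis for this retest is thin, that it may well stay negative, and that a response in mouse melanoma cells would not show an effect in people.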